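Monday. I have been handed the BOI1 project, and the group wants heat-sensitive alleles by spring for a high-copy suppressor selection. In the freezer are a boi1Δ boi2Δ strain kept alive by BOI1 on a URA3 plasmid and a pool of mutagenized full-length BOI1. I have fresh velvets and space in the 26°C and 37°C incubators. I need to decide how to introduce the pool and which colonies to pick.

A quick 26°C versus 37°C screen would label useful mutants as healthy. Full-length boi1 alleles can fail at 35°C and grow again at 37°C, possibly because heat raises PI(4,5)P2 and props up a weakened PH domain. That mechanism is unproven, but I cannot count on going hotter. I need a third incubator, and 35°C will decide my picks.

I will put the pool on a centromeric LEU2 plasmid, since integration has not yielded these alleles, and remove the covering plasmid on 5-FOA at 26°C. Replicas will spend two days at 26°C, 35°C and 37°C, with a thermometer on each shelf. I should expect only a handful of hits from many thousands of colonies.

Anything that grows at 26°C and fails when warmer stays. I will retest dilutions beside the parent at every temperature, confirm wild-type rescue, sequence, and rebuild on the same vector. Any truncation needs a fresh profile.

I will select suppressors at the verified temperature, with empty vector to reveal upward drift and high-copy CDC42 as a candidate positive control.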